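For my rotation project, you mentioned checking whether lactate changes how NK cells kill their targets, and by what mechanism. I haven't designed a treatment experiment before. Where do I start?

Start with one dose-response experiment asking whether lactate changes killing, and design it to separate lactate from acidity. I would expect lactic acid to suppress killing more than sodium lactate does.

Use whichever NK cells your lab already handles. NK-92 cells are convenient for learning, while primary cells are better for the final result. K562 is the standard target. First run untreated cells at effector-to-target ratios of 1:1, 2.5:1, 5:1 and 10:1, and pick one giving 30 to 50% killing, so you can see a change either way.

Then treat the NK cells for 24 hours with 0, 5, 10 or 20 mM sodium L-lactate, with matched sodium chloride controls. Add 15 mM lactic acid and medium brought to the same pH with HCl. Keep IL-2 constant, typically 100 U/mL, and use one serum lot, since serum contains lactate. Measure pH after equilibration in the incubator, because bicarbonate buffering shifts it.

Wash and recount the live NK cells, so that toxicity doesn't masquerade as suppression. Mix them with 20,000 dye-labelled targets per round-bottom well for four hours, then measure target death by flow cytometry with a viability dye. Include targets alone to subtract spontaneous death, ideally under 10%. Calcein release works if cytometer time is scarce. Run triplicate wells, and repeat on three separate days or with at least three donors, which are your real replicates.

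If HCl reproduces the effect, acidity is the main explanation. If sodium lactate works and salt doesn't, it is lactate itself. If lactic acid beats both, suspect proton-coupled uptake. If nothing happens, keep the treatments present during killing, with matching target-only wells, because the effect may reverse on washing.

Save mechanism until the effect repeats. CD107a staining then tests degranulation, perforin and granzyme B staining show whether the cells are armed, and the MCT1 inhibitor AZD3965 probes uptake, though MCT4 can compensate.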